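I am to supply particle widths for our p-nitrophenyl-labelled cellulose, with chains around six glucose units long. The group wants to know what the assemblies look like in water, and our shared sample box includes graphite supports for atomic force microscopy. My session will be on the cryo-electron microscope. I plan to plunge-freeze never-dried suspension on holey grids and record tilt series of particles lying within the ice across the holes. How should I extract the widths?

The graphite in that box reminds me of something about these chains. When they are dried on it and scanned under liquid, they give round features that the tip tracks badly. On mica they give measurable sheets, and the similar heights make the graphite images easy to believe.

Does that touch my job? My particles will be held in vitreous ice across holes. They will never dry, they will have no support beneath them, and no tip will trace them. Whether those round features come from the support acting on the cellulose, from bubbles or from residue, that route is absent here. Cryo-electron microscopy is also the appropriate tool for asking about shape in suspension.

I can therefore work as I normally would. I will collect low-dose tilt series from several holes, align and reconstruct them, and choose separate particles with clear edges. I will measure each width in the particle's own plane and convert it with the calibrated pixel size. The group will get the distribution and the particle count, described as widths in vitrified suspension.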